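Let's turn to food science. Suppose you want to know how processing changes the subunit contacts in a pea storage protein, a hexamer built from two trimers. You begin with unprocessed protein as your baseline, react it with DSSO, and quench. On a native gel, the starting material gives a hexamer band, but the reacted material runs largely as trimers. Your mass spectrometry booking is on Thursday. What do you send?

A native gel shows you what survived electrophoresis, which can differ from what was in the tube. After DSSO treatment, weakly associated halves may part company in the gel although they stay together in solution. Perhaps modifying lysines loosens the contact without tying it shut. That idea is untested, and we can't say how many proteins behave this way, so you must check your own.

Pencil in those trimers, then, and go to a size-exclusion column. Pick a resin that separates trimer, hexamer and dodecamer. Run reacted and unreacted protein on that same column, in physiological buffer, at about equal concentrations. Your marker is the unreacted peak, because elution depends on shape too. If even that sample dissociates, you need another solution technique at your working concentration.

Do the peaks line up? Then collect the reacted peak, and that is what you digest for Thursday. It may well split on a native gel again. Do you see extra species, bigger or smaller? Then keep just the well-resolved hexamer. You abandon the batch only when there isn't enough of it.

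Now run SDS gels, reduced and unreduced, each with unreacted controls, because seed proteins often bring their own disulfides. Don't demand that the monomer vanish or that a heavy hexamer band appear. If the trimers touch over a small patch, or one without lysines, good chemistry will link mostly within trimers. Pouring in reagent won't give it anything new to grab.

Where subunits are identical, cut out monomer and oligomer bands and digest them apart. A link in reduced monomer is internal to one subunit. To claim a link between subunits, show by extracted ion intensities that the monomer lacks it, since software often overlooks peptides.

Finally, lay your links on any available structure. Most should span at most about 26 Å between alpha carbons. Outliers point to motion, a faulty model or other conformations. And remember that the column cannot prove the conformation unchanged, just as missing links cannot prove two surfaces never touch.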